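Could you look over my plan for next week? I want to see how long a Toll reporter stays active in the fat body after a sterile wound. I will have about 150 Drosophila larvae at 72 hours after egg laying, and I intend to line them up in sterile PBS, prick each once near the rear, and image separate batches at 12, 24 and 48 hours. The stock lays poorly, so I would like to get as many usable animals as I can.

Swap the PBS for mineral oil. In buffer, the pressurized body often expels fat body and gut through the puncture, and careful technique won't reliably save your scarce animals.

Cover them with 50 µL of oil on stacked parafilm and prick laterally at abdominal segment 7 or 8. Chill them on ice, still submerged, for ten minutes, then move those with nothing protruding onto food. Give unpricked controls identical handling.

I have no measured yield to offer, so use spare larvae first to check extrusion and overnight survival.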